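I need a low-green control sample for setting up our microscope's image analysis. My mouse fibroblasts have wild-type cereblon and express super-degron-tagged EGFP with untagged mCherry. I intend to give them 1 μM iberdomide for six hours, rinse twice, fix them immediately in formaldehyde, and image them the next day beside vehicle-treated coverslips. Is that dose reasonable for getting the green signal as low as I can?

Rejecting 1 μM here would mistake your rinses for the start of a recovery experiment. Doses of 0.1–1 μM cause trouble when living cells must rebuild the reporter, because its initial return reverses by 6 h after washout. Your cells are fixed immediately, so that cannot happen.

Go ahead as planned. Expect somewhat under a tenth of the signal to remain, slightly less than with 10 nM. Fix and image both groups identically, subtract background, divide EGFP by mCherry, and compare that ratio with the vehicle coverslips.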